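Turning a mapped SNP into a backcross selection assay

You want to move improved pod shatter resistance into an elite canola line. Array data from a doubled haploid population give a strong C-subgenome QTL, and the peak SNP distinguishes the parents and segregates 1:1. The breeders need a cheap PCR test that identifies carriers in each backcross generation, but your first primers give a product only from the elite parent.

The donor may have no C segment to amplify. In an allopolyploid, that segment can be replaced by a second copy of its A homoeologue. The array probe may then read A as the other allele and map the trait correctly. Redesigning C-specific primers would not help, and selecting on an empty lane would miss heterozygous carriers. The first two checks matter most.

1. Recover every marker, including those rejected for missing calls, and arrange them by position. Look for a stretch that fails in the donor and the same half of the lines. A few working SNPs inside it do not rule out loss. Score its presence and compare shatter resistance between the groups.
2. Place primers in sequence conserved between A and C, around bases that differ. Both parents should yield a band for Sanger sequencing. Two peaks at those bases indicate both copies, while A alone points to missing C.
3. Obtain about tenfold long-read coverage of the donor. Align to a contiguous assembly, preferably the elite parent's, and exclude secondary alignments. Divide regional depth by the chromosome mean. Expect C near zero, with A near two for replacement or one for simple deletion.
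4. For a replacement, collect border reads that change subgenome. Break them into 15-mers, remove those common to A and C, and locate each switch with the remainder. Verify both junctions by PCR and sequencing.
5. Build the selection assay on one junction, and test it on known heterozygotes before release.
6. Catalogue all lost, duplicated and interrupted genes, since they will travel together. Search the sequence for unannotated homoeologues. Examine each copy's sequence and expression separately, as total expression can rise despite a loss. Naming the causal gene requires functional tests.

If neighbouring calls and both depths are normal, develop an ordinary allele assay. Isolated failures suggest poor DNA or mismatches. The evidence for concealed replacements is narrow and the probe mechanism is inferred, so confirm the structure in your donor.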